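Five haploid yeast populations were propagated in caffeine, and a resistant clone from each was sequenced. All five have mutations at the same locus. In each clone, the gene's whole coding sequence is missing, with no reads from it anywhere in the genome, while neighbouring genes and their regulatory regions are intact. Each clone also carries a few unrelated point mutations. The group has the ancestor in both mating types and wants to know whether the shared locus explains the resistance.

Delete the gene in the ancestor and test that strain on the selecting caffeine medium. This follows from how the mutants arose.

Selection enriches whatever changes improve growth, along with passengers that happen to share their genome. Passengers mostly differ among populations, so a locus altered in all five is a strong candidate. Testing it means reproducing its evolved state without the passengers.

When that state is a lost start codon, an early stop or a frameshift, most of the gene is still present and might supply residual or altered function. A deletion can then give the opposite phenotype, so the exact alleles must be rebuilt. Here, however, the whole coding sequence is gone. Nothing remains to make a protein, and the neighbours are unaffected in sequence. Complete loss is therefore the very hypothesis to test, and an ordinary knockout tests it.

The procedure follows directly.

1. Remove the coding sequence from the ancestor, sparing adjacent genes and their regulatory regions. If you use a marker, include a wild-type control carrying it, so that its effects are accounted for.

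2. Spot tenfold dilutions of ancestor, knockout and evolved clones side by side. Use the exact caffeine medium, because that is where the advantage arose, and caffeine-free medium to expose general growth differences.

3. If the knockout matches the evolved clones, conclude that losing the gene is sufficient.

4. Backcross an evolved clone as a separate check. One causal locus predicts two resistant spores per tetrad. In resistant and sensitive pools of about twenty spore clones each, the deletion's frequency should approach 100% and 0% respectively. Unlinked passengers assort independently and should remain near 50%. Score the heterozygous diploid to assess dominance.

5. If the knockout is less resistant than an evolved clone, use that cross to identify which other mutations contribute.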